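Whenever the textbook example becomes the definition, real cases that look different go uncounted.

Disease-associated prion protein, for instance, is recognised by blot bands that survive an enzyme treatment and shift to a smaller size. Dried on steel, it can survive without shifting, possibly because the surface shields it. Insist on the shift, and contaminated steel may be declared clean.

Gene editors, similarly, tend to look for guide sites only next to the short DNA signal that the Cas9 enzyme recognises best. A weaker signal sometimes works too, so a search that reports no suitable site may have skipped one. Each rule manufactures an absence.

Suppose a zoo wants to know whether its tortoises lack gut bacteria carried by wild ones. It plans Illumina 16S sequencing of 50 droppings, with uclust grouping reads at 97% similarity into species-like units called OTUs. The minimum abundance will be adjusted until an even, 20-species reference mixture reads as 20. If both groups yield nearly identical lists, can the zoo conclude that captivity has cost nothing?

The reference makes being common part of the definition of being real, and anything uncommon risks being recorded as missing. Like the unshifted protein or the skipped site, scarce bacteria peculiar to wild tortoises could be present and uncounted. Matching lists would show only that the animals share their commoner bacteria. Simply accepting everything would mislead too, since sequencing creates rare artefacts.

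The zoo should resist raising its cutoff to perfect the reference. A better start is to remove OTUs with one or two reads, then those under 0.005% of the total, and check whether the lists still match at somewhat higher and lower settings. If the reference stays several-fold too rich, its extras need checking for contamination and for chimeras, hybrids formed during amplification. Uclust can leave hundreds of spurious OTUs, so the zoo should then move to UPARSE, mothur or a denoiser, which usually leave far fewer.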